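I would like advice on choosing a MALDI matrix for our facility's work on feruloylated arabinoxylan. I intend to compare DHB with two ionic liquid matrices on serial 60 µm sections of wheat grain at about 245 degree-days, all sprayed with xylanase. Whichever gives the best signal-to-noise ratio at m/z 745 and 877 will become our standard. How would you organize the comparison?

Settle the digest before ranking anything. Xylanase alone releases intense acetylated oligomers from young wheat, and those at 743 and 875 have M+2 isotopes at your target masses. Your winner could simply be the best matrix for acetylated sugars. Including acetylxylan esterase gives distinguishable peaks assigned to feruloylated oligomers at this stage, although that may not extend to every cultivar.

Spray desalted GH11 xylanase at 4.6 U/mL plus Orpinomyces CE6 esterase at a coverage of 0.3 µL/mm², then hold for 3 h at 40 °C in a saturated chamber. Using adjacent xylanase-only sections as references, find the esterase dose that eliminates the 42 Da ladders. Run those references even if your analyzer separates the overlap, as the esterase could be helping to form the target ions.

Then fix that dose and test each matrix on several grains. Score section averages, expecting peaks below roughly a hundredth of the nonferuloylated signal. Choose the matrix that most consistently lifts 745 and 877 above noise in ladder-free spectra.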